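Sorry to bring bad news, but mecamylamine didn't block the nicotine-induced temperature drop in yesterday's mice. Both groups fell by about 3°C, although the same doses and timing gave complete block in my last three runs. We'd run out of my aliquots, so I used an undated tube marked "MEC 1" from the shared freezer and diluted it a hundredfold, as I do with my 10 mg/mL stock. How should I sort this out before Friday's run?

You most likely underdosed the mecamylamine. If "MEC 1" means 1 mg/mL, your hundredfold dilution gave 0.01 mg/mL, a tenth of the usual concentration. At 10 mL/kg, that is 0.1 mg/kg instead of 1 mg/kg, which could easily explain the lost block. If it means 1 mM, you were about fiftyfold low. The tube could also hold something else, while degradation is less likely because mecamylamine is quite stable. The 3°C drop suggests that your nicotine and temperature measurements are fine.

1. Set the tube aside and ask who made it, or check the freezer log. That is the quickest way to learn what the label means, but don't use it in animals again, whatever the answer.

2. Make fresh 10 mg/mL stock from mecamylamine hydrochloride powder in sterile saline, using the same salt or base convention as before. If there's no powder, order or borrow some today, and postpone Friday's run if you can't get material of known origin.

3. If you have spare mice, give three or four fresh mecamylamine and three or four saline, followed by nicotine with your usual doses and timing. Complete block of a 3°C drop should be obvious at that size. Otherwise, three good runs justify going ahead with fresh stock, with those two groups tested first.

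4. If fresh stock also fails, pause and compare your dilution, injection volumes, syringe labels and pretreatment interval with your notes from the successful runs. Then remake the nicotine and run a saline-only group, since cooling from the room or procedure wouldn't be blocked by mecamylamine.

Keep yesterday's data in your records, marked as having an unverified antagonist, and exclude that run from the blockade analysis for that reason. When you make the stock, freeze single-use aliquots in your own box, labeled with the full name, concentration, date and your initials. There's no need to apologize, since noting which tube you used has probably saved you days of troubleshooting.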